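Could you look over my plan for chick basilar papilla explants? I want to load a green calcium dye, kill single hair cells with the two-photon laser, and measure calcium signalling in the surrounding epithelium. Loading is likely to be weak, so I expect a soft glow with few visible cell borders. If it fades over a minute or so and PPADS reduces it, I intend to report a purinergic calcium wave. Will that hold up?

First ablate several sites in unloaded explants from about three age-matched chicks, using identical settings and analysis, and compare their raw fluorescence change with that of loaded explants. Excised mouse cochlea can brighten for about a minute after damage without any indicator, and PPADS can reduce its intrinsic activity outside the immediate response. In chick this is only a risk, but your two criteria cannot exclude it. If unloaded tissue barely changes, go ahead. Otherwise, include it in every condition, analyse only verifiably loaded cells, and report only the clear excess as calcium.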